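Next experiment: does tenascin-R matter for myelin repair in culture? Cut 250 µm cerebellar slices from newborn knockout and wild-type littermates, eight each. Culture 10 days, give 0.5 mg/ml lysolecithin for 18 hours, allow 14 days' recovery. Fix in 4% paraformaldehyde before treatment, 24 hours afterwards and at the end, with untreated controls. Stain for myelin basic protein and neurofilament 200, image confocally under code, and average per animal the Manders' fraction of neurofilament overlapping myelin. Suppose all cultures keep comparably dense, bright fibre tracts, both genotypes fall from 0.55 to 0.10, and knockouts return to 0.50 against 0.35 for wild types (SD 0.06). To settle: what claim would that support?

Both genotypes start at 0.55 and fall to 0.10, so they recover from the same measured injury. Knockouts regain 0.40 of the lost 0.45, or about 89%, while wild types regain 0.25, or about 56%. With eight animals each and an SD of 0.06, the final difference of 0.15 has a 95% confidence interval of roughly 0.09 to 0.21.

The first concern is the denominator. If knockouts lost bare axons, or those axons stained too faintly to pass threshold, the myelinated fraction would rise without any extra myelin. Moving from 0.35 to 0.50 this way would require about 30% of the neurofilament signal to disappear, all from unmyelinated fibres, and more if the loss were less selective. Comparably dense, bright tracts in all cultures make that unlikely, as do the matching values before and after injury.

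A second concern is that overlap can include myelin debris or oligodendrocyte processes that merely touch axons. However, the fall to 0.10 shows that residual material contributes little even just after injury, and it is equal in both genotypes. Confocal overlap is a reasonable measure of axonal coverage, although it does not establish compaction or conduction.

Finally, newborn slices can still be myelinating for the first time, so some recovery may involve previously bare axons. Equal baselines argue against a general developmental lead in the knockouts. The untreated endpoint cultures provide the direct check, and only a similar genotype gap there would shift the interpretation towards myelination in general.

The result would support the claim that loss of tenascin-R improves remyelination after lysolecithin in cerebellar slice culture, measured as myelin coverage of axons at 14 days. Endogenous tenascin-R therefore appears to restrain repair in this system. The experiment leaves open whether wild types eventually catch up, which cellular step is affected, and whether the same holds in adult animals.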